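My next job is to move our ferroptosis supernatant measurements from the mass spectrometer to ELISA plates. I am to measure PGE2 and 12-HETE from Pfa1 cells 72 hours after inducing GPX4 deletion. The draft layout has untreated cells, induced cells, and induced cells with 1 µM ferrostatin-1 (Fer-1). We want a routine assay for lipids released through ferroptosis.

Healthy Pfa1 cells put out less prostaglandin when kept in 1 µM Fer-1 for 72 hours. That happens in the dish, so an antibody readout inherits it. If my rescued wells match untreated wells, they could still contain an induced rise on top of a depressed baseline.

First, I'll add uninduced cells with Fer-1, matching dose, timing and solvent. I'll count cells in both healthy groups to learn whether any decrease is simply due to fewer cells.

Second, I'll incubate complete medium in empty wells beside them. The kit's buffer blank can't stand in for this. Medium contains oxylipins that live cells deplete, and by 72 hours nearly all my induced cells will be dead. Many oxylipins then exceed live-cell levels without exceeding medium, possibly because consumption has ceased.

Third, I'll check that untreated PGE2 lies far enough inside the standard curve's quantifiable range for me to measure a fall. Two readings below the limit would tell me nothing about suppression.

Fourth, if the baseline does fall, I'll compare two ratios: induced over untreated, and induced with Fer-1 over Fer-1 alone. Across independent experiments, I'll fit log concentration with terms for induction, Fer-1 and their interaction. The interaction tests whether those ratios differ. It is my starting analysis, though how well it performs on these data remains open.

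Fifth, I'll measure PGE2 in FSP1-overexpressing cells, both induced and uninduced, since FSP1 also restrains lipid peroxidation and could shift the baseline itself. If both interventions agree, that supports a requirement for lipid peroxidation, though not necessarily for death.

The protocol will have a rule for each analyte. I'll report net release only above both incubated medium and live-cell supernatant, and score rescue against Fer-1 alone wherever it lowers a measurable baseline. If Fer-1 leaves the baseline alone and medium is no higher than live-cell supernatant, I'll keep the original comparison.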